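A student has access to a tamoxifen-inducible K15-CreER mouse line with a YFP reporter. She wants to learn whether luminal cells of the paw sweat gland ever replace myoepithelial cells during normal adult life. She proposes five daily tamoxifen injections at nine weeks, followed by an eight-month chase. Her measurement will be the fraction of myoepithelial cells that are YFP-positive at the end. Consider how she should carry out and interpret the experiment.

Question 1. What is the usual way to read such a trace, and what is wrong with it?

Answer. One would treat the starting label as luminal and call every yellow myoepithelial cell a descendant. This assumes a specificity that she has not measured. A related driver, RU486-inducible K15-CrePR, labels both layers directly in adult mouse sweat glands, even with a two-day pulse. Her line may behave differently, but if it does the same, she could see apparent conversion without any cell changing fate.

Question 2. How can she find out whether she has a luminal starting population?

Answer. She should run a pilot with her own reporter and intended dose. Induction at postnatal days 5–9 is worth trying first, because K15-CrePR with LacZ is reported to be luminal-only on that schedule. Even for that driver, different labs get different answers, and the schedule may not transfer to tamoxifen. She should house vehicle controls separately, collect paws on day 22, and co-stain for K8 (luminal) and smooth muscle actin or p63 (myoepithelial). She then counts YFP-positive cells in each layer. A pass requires good luminal labeling and next to none in myoepithelial cells or controls. Her nine-week schedule would need the same test shortly after dosing.

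Question 3. What should she do with the outcome?

Answer. If the pilot fails with clean controls, she should alter the dose and retest, or use another luminal driver. If the controls are also labeled, she should change the reporter or driver and test again. If it passes, she should stop dosing and stain a few mice in early adulthood as a baseline. An early pass does not guarantee lasting selectivity, so she must also age vehicle controls and stain both groups at the endpoint to detect later leak. She should start the eight-month chase only with a protocol that has passed.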